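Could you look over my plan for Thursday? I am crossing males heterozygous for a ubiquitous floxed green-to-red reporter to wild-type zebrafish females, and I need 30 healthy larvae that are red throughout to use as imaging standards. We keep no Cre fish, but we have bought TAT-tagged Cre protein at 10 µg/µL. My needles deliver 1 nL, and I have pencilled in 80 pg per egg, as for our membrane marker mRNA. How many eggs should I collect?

Collect about 120 eggs, but first raise the dose to 1 ng. At 80 pg you should expect no red larvae. An mRNA is translated many times over, whereas injected protein is never replenished, which is probably why so much more is needed.

On Thursday morning, mix 1 µL of stock with 9 µL of ultrapure water on ice to give 1 µg/µL. Inject 1 nL into the cell at the one-cell stage. If your drop size is uncertain, lean towards 2 ng. Half a nanogram gives mostly mosaics, while heavy losses are expected around 10 ng.

Roughly two thirds of carriers should be both healthy and fully converted. Injecting 60 carriers therefore leaves a margin, and since only half your eggs carry the reporter, that means 120 eggs.

Score at four days beside uninjected and mock-injected siblings, accepting only larvae with even red and no green. Lots may differ, so double the dose if you get healthy mosaics, and lower it if deaths and deformities clearly exceed those in the controls.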